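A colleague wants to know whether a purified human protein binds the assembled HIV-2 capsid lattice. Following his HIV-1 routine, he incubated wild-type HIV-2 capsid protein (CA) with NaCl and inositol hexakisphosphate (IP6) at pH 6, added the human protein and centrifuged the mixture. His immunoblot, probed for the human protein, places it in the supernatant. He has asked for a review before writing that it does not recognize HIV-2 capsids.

The conclusion is premature, because the tube probably held no lattice to bind. HIV-2 CA assembly depends on the anion, and NaCl does not support it even at 3 M with IP6. More salt or more time is unlikely to help. Switching to 1 M glutamate should start assembly within minutes.

The pH must change too. Acidic buffer gives cones with HIV-1 but largely small spheres with HIV-2, so he should repeat the work at pH 7.0 to obtain cones and tubes.

1. Using stocks adjusted to pH 7.0, combine 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6. Add 1 µL of water.
2. Finish with 52 µL of CA at 10 mg/mL, giving about 200 µM.
3. Hold at 37 °C for an hour, reading absorbance at 350 nm against buffer alone. Allow several hours if the rise is slow.
4. Before spinning, place 3.5 µL on a grid for 90 seconds, then wash and stain with 2% uranyl acetate. Classify 50 or more particles from several areas. Cloudiness and pellets alone could reflect aggregation.
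5. Centrifuge the remainder at 16,000 × g for ten minutes at room temperature, and wash with complete assembly buffer.
6. Run total, supernatant and pellet on a gel to establish that CA itself sediments.
7. Incubate verified particles with the human protein in assembly buffer, spin again and detect both proteins. Include a sample without CA to reveal any pelleting of the human protein alone.

Reports on these conditions are mixed and isolates may differ, so he should carry his original buffer through the same checks. High salt can also weaken binding, which makes a known lattice binder a useful control. An absence of binding becomes interpretable only once ordered particles are demonstrably present.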